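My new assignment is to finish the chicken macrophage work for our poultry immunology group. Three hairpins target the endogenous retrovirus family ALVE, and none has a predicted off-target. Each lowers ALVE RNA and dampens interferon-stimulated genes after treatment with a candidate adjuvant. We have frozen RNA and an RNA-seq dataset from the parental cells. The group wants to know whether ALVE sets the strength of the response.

First I must measure the other endogenous retrovirus families, including those that look nothing like ALVE. The off-target prediction only covers base pairing. If ALVE RNA helps sustain interferon or NF-κB activity, losing it could turn down other retroviral promoters, and all three hairpins would do that alike. The evidence for such spread is slim and comes from human cells, so I have to find out whether it happens in ours.

I'll take about five well-expressed families from the RNA-seq data, group their aligned copies, and put primers where each group varies least. Any pair that could amplify ALVE gets rejected. These assays go on the same plate as ALVE, hairpin by hairpin, with and without adjuvant. Wells without reverse transcriptase will expose genomic DNA.

For each family I want 2^(−ΔΔCt), relative to reference genes and the non-targeting sample, with a confidence interval. Intervals that exclude a meaningful fall would support specificity within my panel. If several families go down, I'll tell the group that the weaker response follows their joint reduction, and that ALVE's own share is unknown.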